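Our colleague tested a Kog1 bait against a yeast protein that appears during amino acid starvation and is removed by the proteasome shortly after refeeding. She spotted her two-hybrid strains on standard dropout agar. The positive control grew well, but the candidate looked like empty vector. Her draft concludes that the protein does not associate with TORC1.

That conclusion is premature, because the agar's nutrients trigger destruction of the prey. She should repeat the assay on plates containing the proteasome inhibitor MG-132 at 75 µM, 0.5% DMSO and 0.003% SDS for uptake, alongside plates lacking only the inhibitor. Rapamycin is a poorer choice, since stabilizing doses can stop colonies from forming. After three days at 30°C, selective growth above empty vector, with equal growth on control agar, would suggest binding worth confirming independently. The recipe is only lightly tested, so another negative needs an immunoblot showing that the prey accumulated.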